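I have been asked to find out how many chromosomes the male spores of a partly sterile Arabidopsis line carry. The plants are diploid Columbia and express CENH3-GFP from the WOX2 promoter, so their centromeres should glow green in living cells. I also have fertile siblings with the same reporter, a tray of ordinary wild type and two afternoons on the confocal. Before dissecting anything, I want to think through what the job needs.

My main decision is which buds to open. Thin-walled young spores tempt me, but WOX2 gives no label that early. Worse, meiocytes, tetrads and young microspores typically carry a green autofluorescent dot, transgene or not, until the mid-uninucleate stage. I would be scoring a false centromere. Older pollen brings doublets, diffuse vegetative signal and condensed generative nuclei.

So I need late uninucleate microspores, which are enlarged and vacuolate, with one decondensed, labeled nucleus. Other labs have had mixed results, so I should verify that window myself. I will image successive buds from a fertile sibling and the wild type at identical settings, looking for the stage where the wild-type dot is gone and reporter dots are clear.

Then I will count through whole-nucleus z-stacks, aiming for three replicates of at least 100 spores per genotype and skipping dividing cells. Most sibling spores should show five dots, with perhaps one in seven showing fewer, probably through merging. Against that distribution, six dots would suggest gain. An excess of fours would send me to meiosis II spreads and a search for micronuclei in tetrads.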